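Staining for neurofilament-M is supposed to identify the retina's output neurons so that they can be counted. In the early chick embryo, precursors of the other neuronal classes briefly make it too. The count comes out high, and a general change in neuron production can be mistaken for a change in one class. A marker's exclusivity depends on where and when it is used.

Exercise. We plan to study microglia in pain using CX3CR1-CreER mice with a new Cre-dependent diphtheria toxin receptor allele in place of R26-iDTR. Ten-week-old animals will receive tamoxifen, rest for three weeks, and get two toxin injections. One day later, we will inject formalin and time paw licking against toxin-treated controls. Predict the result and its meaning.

Solution. Although the receptor allele is new, selection still hangs on a single identity gene. Where several cell types express such a gene, an effect on all of them is easily reported as an effect on one.

CX3CR1 stands in for neurofilament-M, microglia for the output neurons, and dorsal root ganglion macrophages for the other precursors. Late, second-phase licking will probably decline, perhaps with the first phase intact. Macrophage depletion can yield that same pattern, so it would not demonstrate specificity, and microglia could receive too much credit.

With R26-iDTR, the three-week rest fails to shield ganglion macrophages. The remedy there is to test three days after the final injection, when they have repopulated but spinal microglia largely have not. Suspect the same confound with the new allele, and check its timing. Sample about six mice before toxin and on each of days 2, 3 and 4, staining cord and ganglia for Iba1 and paw skin for F4/80. Adopt day 3 if ganglia and skin are near control while the cord remains depleted, then confirm all three tissues in the animals actually tested.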